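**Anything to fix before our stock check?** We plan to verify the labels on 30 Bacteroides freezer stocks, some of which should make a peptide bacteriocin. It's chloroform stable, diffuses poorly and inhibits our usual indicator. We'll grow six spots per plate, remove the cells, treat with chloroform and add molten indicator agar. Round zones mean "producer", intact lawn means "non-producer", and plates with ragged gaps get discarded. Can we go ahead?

**Best answer**

Consider what your pour lands on: an exposed marker whose location is the whole result. A stream of liquid can dislodge anything that is only lightly held. People who freeze feeding aphids find that pouring liquid nitrogen directly on the insect tends to knock it away, taking with it the mouthparts that marked the feeding site.

Your marker is peptide remaining on the agar surface, and it can still inhibit after being moved. Your rules could therefore throw out plates precisely because they hold good producers, or relabel a non-producer because someone else's peptide settled on it.

Change the scoring before you start. With some Bacteroides peptides, ragged streaks and detached patches are real activity, apparently spread by the overlay, and the nearest stock needn't be responsible. Outline each spot before removing cells, note which way you pour, and read the entire plate without insisting on round zones. Before changing any label, retest that stock alone, with a producer-free control. On replicates, pour from a different side. Displaced peptide should streak with the new flow, whereas similar gaps on the control would suggest faulty overlays.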